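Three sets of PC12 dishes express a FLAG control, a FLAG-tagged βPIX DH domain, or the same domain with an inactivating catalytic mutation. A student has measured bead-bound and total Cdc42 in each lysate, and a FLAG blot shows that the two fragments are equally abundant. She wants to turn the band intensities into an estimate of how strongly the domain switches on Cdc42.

Most people would first subtract the mutant signal from the wild-type signal. To see what that loses, consider where the GTP-bound Cdc42 comes from.

Let R be bead-bound divided by total Cdc42. In control cells, free endogenous GEFs sustain a baseline, B. Other Dbl-family GEF molecules are kept inactive by non-muscle myosin II, which binds their DH domains. An added DH domain can therefore contribute its own catalysis, C, and the activity of GEFs that it displaces from myosin, D. Displacement requires only binding. As a rough additive model:

R(tag) = B

R(dead) = B + D

R(wild type) = B + D + C

Subtracting the mutant leaves C and erases D, which may be most of the response. The quantity to report is therefore R(fragment)/R(tag), for each fragment separately. Similar values above one suggest that catalysis contributes little.

Each assumption in the model then calls for a check.

1. The sign of D depends on the fragment's partners, so list them. Sequestering an inhibitor makes it positive, whereas sequestering a substrate or activator would lower activity.

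2. Displacement implies a lower ratio of myosin IIB to βPIX in endogenous βPIX immunoprecipitates. Use an antibody that recognizes a site outside the DH domain.

3. Independent release should also increase R. Try blebbistatin at 50 µM for 30–60 minutes.

4. Freed GEFs may have different targets, so determine R for Rac1 too.

5. B must be equal across dishes. Match growth factors and harvest timing, because nerve growth factor transiently dissociates the complex in about ten minutes.

6. Release must precede activation, yet active Cdc42 also causes release, apparently through PAK1. Test whether displacement persists under dominant negative PAK1, and whether depleting one or several GEFs shrinks D.

Support for this model is limited and inconsistent across labs, so D has to be measured in her cells. It may vanish where myosin holds little GEF, and the model does not cover full-length dead GEFs.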